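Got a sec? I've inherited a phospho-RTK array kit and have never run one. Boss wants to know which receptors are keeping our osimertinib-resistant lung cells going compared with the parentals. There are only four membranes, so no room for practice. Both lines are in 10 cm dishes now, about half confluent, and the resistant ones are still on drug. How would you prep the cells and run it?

I'd compare both lines on osimertinib, since bypass receptors should stay phosphorylated while EGFR is suppressed. Use two membranes for that and keep two for an independent repeat. Untreated parentals can go on follow-up Westerns.

Feed both today with their usual serum, keeping the resistant cells on drug. At 70 to 80% confluence, give both fresh medium containing the maintenance dose for about six hours, before the parentals start dying. Rinse with cold PBS, scrape into about 0.5 mL of kit lysis buffer with the recommended inhibitors, rock cold for 30 minutes, spin, measure protein and freeze aliquots.

I'd skip overnight starvation, which can lower some cells' own FGF2 and hide FGFR activity. Other lines keep signaling without serum, so check pFGFR and FGF2 in fed and starved cells on the follow-up Westerns.

Before spending membranes, blot for pEGFR, pAKT and pERK, including a spare untreated parental dish. That confirms the drug worked and the phosphates survived.

Follow your kit's manual and check its expiry. Typically you block for an hour, incubate equal protein (often 200 to 300 µg) overnight at 4°C, wash, add anti-phosphotyrosine HRP for two hours, wash and develop. Keep the membranes wet and image them together at several exposures, from about 30 seconds to ten minutes.

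Look especially at MET, HER2, HER3, AXL, IGF1R and FGFR1. Confirm hits by Western, then test an inhibitor alongside osimertinib, since phosphorylation doesn't prove dependence. Persistent pEGFR suggests a mutation such as C797S, while persistent pERK without hits points downstream.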